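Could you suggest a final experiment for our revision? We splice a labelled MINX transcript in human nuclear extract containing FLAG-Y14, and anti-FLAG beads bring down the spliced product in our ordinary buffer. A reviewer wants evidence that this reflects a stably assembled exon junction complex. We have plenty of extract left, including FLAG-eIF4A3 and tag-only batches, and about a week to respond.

Split fresh reactions without crosslinking, and give one half 1% Empigen BB throughout binding and washing. Although Y14 holds RNA indirectly, expect a clear spliced band, because MAGOH–Y14 locks eIF4A3 into a clamp that survives this detergent. Run the eIF4A3 bait alongside. Empigen strips away its looser association with splicing complexes, which ordinary buffer preserves, so survival supplies the evidence of stable assembly that you currently lack. Subtract tag-only background and compare the halves to measure any loss. Describe the result as deposition, without claiming that Y14 touches RNA.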